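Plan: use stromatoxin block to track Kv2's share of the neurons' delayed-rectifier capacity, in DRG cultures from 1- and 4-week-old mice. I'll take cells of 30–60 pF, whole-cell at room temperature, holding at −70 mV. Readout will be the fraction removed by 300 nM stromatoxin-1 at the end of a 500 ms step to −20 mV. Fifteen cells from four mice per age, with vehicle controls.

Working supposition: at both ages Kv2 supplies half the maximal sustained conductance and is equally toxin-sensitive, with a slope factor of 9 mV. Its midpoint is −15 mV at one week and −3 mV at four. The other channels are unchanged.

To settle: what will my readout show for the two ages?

I'm using a blocked fraction of current to estimate a share of capacity. That works when the test step opens a similar proportion of each channel population, and comparing ages requires those proportions to stay put. Do these neurons meet that condition?

At −20 mV, Kv2 activation is 1/(1 + exp((midpoint + 20)/9)). That gives me 0.36 at one week and 0.13 at four, so the same maximal conductance supplies almost three times less current in the older cells. Driving force cancels in the fraction.

I also need the other channels' activation, which isn't specified. If they are half activated, complete Kv2 block removes 0.36/(0.36 + 0.5), or about 42%, at one week and 21% at four. If they are fully activated, I get 27% and 12%. Either way, the effect is large.

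Could incomplete block alter this? Stromatoxin is a gating modifier, but it should work well at this modest depolarisation, and equal sensitivity would scale both readings together.

So my readout will show roughly half as much toxin-sensitive current, as a fraction of the total, at four weeks, although Kv2's share of capacity is 50% at both ages. To separate gating from capacity, I'd record steps up to about +40 mV with tail currents and series-resistance compensation, then fit the midpoint and maximal conductance at each age. Because strong depolarisation can relieve stromatoxin block, I'd check that upper range against another Kv2 inhibitor, such as guangxitoxin-1E.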